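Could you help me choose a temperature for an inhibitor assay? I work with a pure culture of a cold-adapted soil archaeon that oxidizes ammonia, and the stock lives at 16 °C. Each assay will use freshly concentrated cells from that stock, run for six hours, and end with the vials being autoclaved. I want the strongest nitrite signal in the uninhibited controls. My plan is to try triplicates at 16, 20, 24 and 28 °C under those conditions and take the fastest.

Your plan is right. A single temperature comparison misleads when it is used to name a growth optimum, because a cold-adapted ammonia-oxidizing archaeon can be fastest at first at a temperature where it then slows with each transfer. Your cells, however, come fresh from the 16 °C stock and are discarded after six hours. Short-term activity is exactly what you need to measure.

Dispense the same suspension into all twelve vials, follow nitrite colorimetrically for six hours, and calculate the production rates. Run the inhibitor assay at the temperature with the highest mean rate.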